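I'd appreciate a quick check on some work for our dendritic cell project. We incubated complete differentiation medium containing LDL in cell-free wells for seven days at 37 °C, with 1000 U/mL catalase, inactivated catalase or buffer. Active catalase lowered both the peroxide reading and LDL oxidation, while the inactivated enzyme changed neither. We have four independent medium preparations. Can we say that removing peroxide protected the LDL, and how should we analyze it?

That reading is sound. A week with catalase can mislead when living cells adapt, because their internal oxidant signal may rise while peroxide outside falls. Your wells contain no cells, so that response cannot occur.

Subtract the appropriate assay blanks, then compare active catalase with each control within each medium preparation. Report the paired differences in peroxide and LDL oxidation with confidence intervals, using the four preparations as your replicates. Consistent decreases support the conclusion that H₂O₂ contributes to LDL oxidation in this medium.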